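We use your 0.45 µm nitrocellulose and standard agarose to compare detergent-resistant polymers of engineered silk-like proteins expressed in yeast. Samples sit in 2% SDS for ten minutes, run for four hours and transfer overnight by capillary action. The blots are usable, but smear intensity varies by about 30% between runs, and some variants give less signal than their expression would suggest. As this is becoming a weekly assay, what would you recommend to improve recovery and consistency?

I'd start with sample preparation and a shared reference on every gel. Silk-like proteins can form assemblies that pellet during clearing, stay in the wells or bury their tags, so your weakest variants may be the most aggregated. The variation between runs is more likely to come from transfer and detection, and 30% is unsurprising for this method.

To locate the losses, take one strong and two weak variants through a diagnostic run. Keep the clearing pellets, blot with the wells attached, add a second membrane behind the first, and stain the gel afterward.

- If material is in the pellet or wells, clear at only 500 g for two minutes and sonicate on ice, starting with three five-second pulses. Keep the settings fixed, because sonication changes polymer size. If it still stays in the wells, run an aliquot boiled in sample buffer for about seven minutes beside an unheated one. Some prion domain polymers enter agarose only after boiling, though silk may not behave the same way.
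- If protein remains in the gel, use 1.0 to 1.2% agarose cast 4 to 5 mm thick. Transfer downward in TBS, with film around the gel so buffer cannot bypass it.
- If signal reaches the second membrane, rinse the gel in transfer buffer for ten minutes to reduce SDS and compare methanol-wetted PVDF. Changing to 0.2 µm nitrocellulose mainly helps retain small monomers.
- If nothing seems lost, suspect buried epitopes. Treat a duplicate membrane with 3 M guanidine thiocyanate for ten minutes, then wash thoroughly before blocking.

For the weekly routine, freeze single-use aliquots of one reference lysate at -80 °C and load it at full, half and quarter strength. Normalizing to that series corrects for run differences and checks linearity. Do the SDS incubation in a 25 °C block, keep 0.1% SDS in the gel and running buffer, and fix the voltage at about 3 V/cm. Use the same transfer time and stack weight, and quantify duplicate lanes from unsaturated images.

Measure total expression after dissolving samples in 90% formic acid and drying, since boiling SDS may not dissolve silk. If you need polymer amount rather than size, a 0.2 µm cellulose acetate filter trap is faster and avoids both gel entry and transfer losses.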